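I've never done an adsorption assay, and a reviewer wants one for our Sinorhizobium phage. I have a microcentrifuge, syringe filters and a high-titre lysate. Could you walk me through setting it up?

You'll mix phage with excess cells and measure how quickly free phage disappears.

1. Grow the host to an OD600 of about 0.3 to 0.4 in its usual medium, such as TY with calcium, at 28 to 30°C. Plate for a viable count.
2. Prewarm 10 mL of culture and 10 mL of sterile medium as your control.
3. Add 100 µL of phage at 10^7 PFU/mL to each, giving an MOI below 0.01. Shake gently.
4. At 1, 3, 5, 10, 15 and 20 minutes, transfer 100 µL into 900 µL of ice-cold medium to slow adsorption. Sample the control at the start and end.
5. Promptly spin for two minutes at 12,000 × g.
6. Plate 100 µL of supernatant, neat and 1:10, in overlays. The diluted control should give about 100 plaques.
7. Plot the natural log of the fraction still free against time. The negative of the initial slope, divided by cells per mL, is the adsorption constant in mL/min.

Do one pilot, then three independent cultures. If adsorption is too fast to follow, use fewer cells. If it's slow, sample longer, but stop before progeny appear and counts rise.

If exopolysaccharide makes the pellets loose, use 0.45 µm low-binding syringe filters instead, treating the control identically to account for filter losses.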